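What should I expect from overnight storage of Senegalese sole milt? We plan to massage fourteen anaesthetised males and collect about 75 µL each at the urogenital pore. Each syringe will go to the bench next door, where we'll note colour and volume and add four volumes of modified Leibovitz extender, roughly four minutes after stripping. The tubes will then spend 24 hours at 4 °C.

Your plan has two waits, and during the short one nothing is stabilising the sample. Ingredients left in contact keep acting on one another, so what goes into storage may already differ from what was collected. Peptide and RNA particles used to transfect cells, for instance, can become less toxic simply by standing, possibly because loose peptide gets bound up. That change is slow and welcome, but each mixture has its own speed and direction.

In sole, the change is quick and harmful. Urine almost always leaves the pore with the milt and probably activates the sperm before you want it to. Expect reduced motility from the start and many motionless tubes by morning, which you might wrongly blame on the extender or the refrigerator.

Move the dilution to the moment of collection. Have 300 µL of extender in the syringe, right at the tip, and draw each drop into it whatever its colour, since rejecting contaminated milt wastes usable sperm. Measure by difference, top up to your fourfold ratio and chill. More samples should survive the night, though motility will still fall, so retest each by activating 1 µL in about 20 µL of seawater and reading at 30 seconds.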